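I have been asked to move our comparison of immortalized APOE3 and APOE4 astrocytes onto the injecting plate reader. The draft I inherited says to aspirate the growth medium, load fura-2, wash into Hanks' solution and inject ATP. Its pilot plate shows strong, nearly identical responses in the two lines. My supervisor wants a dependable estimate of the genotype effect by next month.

What will the cells be sitting in when the injector fires? Hanks' has no serum, and 2-5 minutes without it can lift APOE3 peaks to APOE4 levels, concealing a gap of about two- to threefold. Reading faster won't rescue me, because washing and warming the plate use up that time.

I'll wash, de-esterify for 30 minutes and read at 37°C in HEPES-buffered, phenol-red-free DMEM with 10% fetal bovine serum. The injector gets the same medium, with ATP to give 100 µM in the well. Serum fluoresces, so I need dye-free wells for each bath to subtract at both wavelengths before taking F340/F380.

Withdrawal gets its own wells, switched to Hanks' five minutes before injection. Another set will go back into serum for five minutes. I'll stagger the exchanges to match the reading order. B27 is no shortcut, since it also masks the difference.

Across three passages, I'll test peak rise above rest for a genotype-by-medium interaction. This behavior is known from only one pair of lines, so I want to see it reverse in ours, then repeat with a second serum lot.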